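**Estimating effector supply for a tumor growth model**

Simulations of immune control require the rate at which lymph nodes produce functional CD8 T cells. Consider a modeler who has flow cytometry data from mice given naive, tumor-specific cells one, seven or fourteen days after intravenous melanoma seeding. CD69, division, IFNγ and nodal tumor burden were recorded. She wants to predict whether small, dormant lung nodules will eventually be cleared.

Estimate supply from established tumors whose nodes remain clean through harvest: multiply donor cell number by the IFNγ-positive fraction, then compare yields over equal intervals. Expect a low value. Such nodules provide enough antigen for CD69 induction and division, yet differentiation stalls without invasion or progressive growth. Counting activated cells would therefore exaggerate clearance. So would using day one, whose strong response probably reflects injection debris. Because reports differ across laboratories, verify the estimate with a stable, noninvasive line before extrapolating to dormancy.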